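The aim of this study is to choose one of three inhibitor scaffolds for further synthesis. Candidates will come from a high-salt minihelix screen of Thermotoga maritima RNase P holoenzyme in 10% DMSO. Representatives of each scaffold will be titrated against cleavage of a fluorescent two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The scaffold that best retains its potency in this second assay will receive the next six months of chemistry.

The customary analysis would hold DMSO at 10%, normalize to vehicle wells and compare IC50 values between assays. That risks choosing a scaffold from a solvent-suppressed reaction whose controls still read 100%. Minihelix cleavage withstands 30% DMSO, whereas bench experience puts the mimic assay's ceiling near 2%.

Solvent selection will therefore precede stock preparation and ranking. We will measure triplicate initial rates on the mimic, without inhibitor, in solvent-free buffer, 10% DMSO and 10% PEG 200. Each slope will be divided by the fluorescence difference between fully cleaved and intact substrate in the same medium. Clear solvent-free cleavage is required to proceed.

DMSO will be retained if it preserves that rate. If it reproducibly lowers it, compounds will be dissolved in PEG 200 and assayed at 10%, subject to preserved activity and solubility. Support for this substitute comes from its use in mimic titrations, with no head-to-head rate data. Should it fail, we will titrate DMSO down and concentrate the stocks.

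Scaffolds will be ranked only from plates whose vehicle wells keep pace with accompanying solvent-free wells.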